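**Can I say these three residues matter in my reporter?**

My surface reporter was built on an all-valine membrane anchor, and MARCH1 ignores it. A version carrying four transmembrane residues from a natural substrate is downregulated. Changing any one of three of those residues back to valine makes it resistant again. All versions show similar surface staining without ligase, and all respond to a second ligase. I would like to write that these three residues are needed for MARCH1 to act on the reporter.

**Best answer:** Yes, write that. Resistant point mutants mislead when a ligase would accept a featureless helix and the introduced residue merely gets in its way. That is why a scan of a native helix normally needs a complete replacement alongside it.

Your starting reporter already is that featureless helix, and MARCH1 leaves it alone. Susceptibility appears when you supply native side chains and disappears when you withdraw them, while expression and the other ligase's activity hold steady. Your conclusion follows without another construct, although it does not establish direct contact.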